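**Timing export in insect cells**

A hasty reader of Western blots takes the strong band shared by several suppliers' antibodies for the target. It can be the wrong protein, probably because the antibodies recognise overlapping regions and cross-react alike.

Similarly, Southern blots and sequencing can both approve a mouse gene replacement that has kept an extra normal copy. In heterozygotes, the other chromosome supplies normal sequence anyway, hiding the extra copy from both. In each case, one weakness defeats several checks.

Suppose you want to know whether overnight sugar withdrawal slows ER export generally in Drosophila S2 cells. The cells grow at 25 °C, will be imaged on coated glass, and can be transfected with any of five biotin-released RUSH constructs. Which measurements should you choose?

All five constructs wait on biotin uptake and unhooking, as the antibodies rely on one region. If sugar withdrawal slows release, all will overstate the export delay. As with the mouse, you need a test without the confounding ingredient.

In starved human epithelial cells, RUSH can stay delayed after other assays recover, possibly because of release. That is only a suspicion in S2 cells, but agreement among RUSH cargoes cannot dismiss it.

1. Prepare fed, 2-hour and overnight cultures for every assay.
2. Time one RUSH cargo and one self-aggregating FKBP cargo. Start with 50 µM SLF ligand for the latter, checking that it works in these cells.
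3. Tag an endogenous cargo that needs no release, and measure its initial accumulation at exit sites.
4. Claim general slowing only if all three agree. If RUSH alone slows, report an effect specific to that cargo or assay.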